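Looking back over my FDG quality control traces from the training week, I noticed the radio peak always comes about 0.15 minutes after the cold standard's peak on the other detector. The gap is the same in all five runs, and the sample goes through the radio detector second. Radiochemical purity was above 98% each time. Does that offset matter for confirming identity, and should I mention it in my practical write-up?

That offset is normal and doesn't undermine identity. The sample takes time to travel between detectors, so a constant lag in that direction is exactly what you'd expect. At 1 mL/min, for example, 0.15 minutes corresponds to just 150 µL of tubing and cell volume.

Do mention it briefly, and compare the corrected retention times against your procedure's acceptance limit. You could write: "The radio peak followed the FDG reference peak by 0.15 minutes in all five runs, consistent with the transit delay between detectors connected in series. Radiochemical purity exceeded 98% in every run."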